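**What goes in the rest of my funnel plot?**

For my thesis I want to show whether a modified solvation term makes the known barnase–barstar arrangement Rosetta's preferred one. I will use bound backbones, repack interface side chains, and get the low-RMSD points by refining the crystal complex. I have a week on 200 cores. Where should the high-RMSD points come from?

**Accepted answer**

Those points carry the whole claim, because you are setting a minimum you already know against minima you must locate. If the locating is done by searches that barely leave their starting positions, the known one looks better than it deserves.

Your crystal refinements are sure to sample their funnel. A better-scoring site on the far side of barnase might receive no decoy at all, leaving you a beautiful plot for a defective solvation term.

Get the points from replica exchange followed by refinement. Ordinary random-start RosettaDock can skip such a site even in 100,000 tries, and you can't recover it by polishing clusters or checking one half-run against the other.

In RosettaScripts, set three low-resolution temperatures so that barstar is mostly attached at the coldest and mostly free at the hottest. Penalise centre separations beyond the two maximum radii plus 8 Å. Run four independent five-million-step simulations, then refine every saved pose from the two cooler levels with an interchain score of +10 or less. Trust a clearly lowest native, provisionally, only once all four runs fill the same regions.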